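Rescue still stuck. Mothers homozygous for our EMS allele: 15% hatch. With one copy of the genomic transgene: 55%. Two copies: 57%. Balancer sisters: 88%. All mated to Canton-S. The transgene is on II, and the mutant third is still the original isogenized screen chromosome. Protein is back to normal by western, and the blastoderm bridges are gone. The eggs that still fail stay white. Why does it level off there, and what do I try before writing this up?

My best bet is a second recessive defect on the screen chromosome, possibly older than the EMS, since isogenized stocks can hatch poorly themselves. Normal protein, no bridges and no gain from a second copy all suggest that your gene is fully rescued. Balancer sisters would be heterozygous for any other lesion, so their 88% may be an unfair target.

Put your allele over a deficiency or an independent allele, with and without one transgene copy. Rescue to near 88% would place the residual failure in the background. A deficiency is safer, as alleles from the same screen share the parental chromosome. Alongside, count hatching from mothers homozygous for the unmutagenized parental third:

- If they also give about 55%, and their eggs fail at the same stage, you have probably rescued to the proper baseline.
- If they hatch normally, suspect a second EMS hit, which you can remove by recombination.
- If rescue still plateaus over the deficiency, consider a missing isoform or expression pattern, or interference from the mutant protein. Check the transgene in wild-type mothers too, in case it lowers hatching itself.

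White eggs are usually unfertilized or arrested very early, so DAPI stain a 2 to 4 hour collection and check the mothers for stored sperm. Stain parental and balancer sister eggs too, because matching hatch rates can hide different failures. If parental and rescued eggs share an early arrest, compare all genotypes with and without that class, and report both. Use three cages per genotype and about 200 eggs each.

You can already report rescue of the bridges and partial rescue of hatching, but wait for the deficiency result before attributing the remainder to background.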